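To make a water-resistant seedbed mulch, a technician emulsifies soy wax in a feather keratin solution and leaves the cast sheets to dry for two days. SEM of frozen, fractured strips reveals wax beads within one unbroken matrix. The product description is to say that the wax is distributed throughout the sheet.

**1. Why is that description premature?**

SEM mainly shows fracture relief, so wax concentrated at the faces can pass unnoticed while interior beads stand out.

**2. How can it be tested?**

Remake the sheets with Sudan III in the wax, examine sections by light microscopy at roughly 200×, and image both surfaces by SEM, including the underside. Whether keratin sheets stratify is uncertain until checked.

**3. Which findings justify which description?**

Dyed bands plus beads mean the sheet is partly stratified. Color throughout, with both surfaces in agreement, justifies calling the wax dispersed.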